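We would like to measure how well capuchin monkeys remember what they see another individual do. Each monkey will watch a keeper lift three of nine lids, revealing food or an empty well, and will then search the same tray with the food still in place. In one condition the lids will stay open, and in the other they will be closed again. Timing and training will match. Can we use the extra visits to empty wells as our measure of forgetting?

First find out whether particular monkeys are repeating everything the keeper does. Among adult humans doing timed grid searches, hiding a brief demonstration leads roughly one in seven to copy it habitually, failures and all. The average then resembles general forgetting, although those individuals remember every location. That is established for people, and capuchins may or may not do the same.

Have the keeper reveal food in zero, one, two or three wells equally often. Record skipped food wells separately from repeated empty ones. For each animal in each condition, take the trials showing at least one empty well, and call it a habitual copier if it reproduces the full demonstration on half or more. Then compare the proportion of copiers between conditions.

With few copiers in both, use the two error averages, but do not name the gap forgetting, as clumsy attempts at complete copying can pass undetected. With many in either, keep them, since copying could itself stem from limited memory. Show those animals separately as well as in the overall result.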